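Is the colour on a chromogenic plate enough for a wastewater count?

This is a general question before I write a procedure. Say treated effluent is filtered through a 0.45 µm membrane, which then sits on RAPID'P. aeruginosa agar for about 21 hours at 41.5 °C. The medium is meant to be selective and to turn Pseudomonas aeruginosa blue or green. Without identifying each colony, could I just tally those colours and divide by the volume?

That tally would mostly count the wrong bacteria. In treated effluent, most purely blue or green colonies on this agar are other organisms, while most P. aeruginosa have a brown tinge. Accepting brown takes you from finding under a tenth of the true colonies to finding about 85%.

You then need to weed out the impostors. Under your conditions, roughly a quarter of the coloured colonies grow on the membrane yet fail directly on the agar, and almost none of those are P. aeruginosa. Write the procedure like this:

1. Mark all blue, green, brown and brown-tinged colonies.
2. Streak each onto its own sector of fresh RAPID'P. aeruginosa agar, using up to eight sectors per plate.
3. Give the plates 21 ± 3 hours at 41.5 ± 1 °C.
4. Divide the number of sectors with growth by the volume originally filtered.

For one more day's wait, the false positive share goes from about one in three to about one in ten. Since some impostors remain, label the result as a screened presumptive count, and identify any isolate before adding it to a collection.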